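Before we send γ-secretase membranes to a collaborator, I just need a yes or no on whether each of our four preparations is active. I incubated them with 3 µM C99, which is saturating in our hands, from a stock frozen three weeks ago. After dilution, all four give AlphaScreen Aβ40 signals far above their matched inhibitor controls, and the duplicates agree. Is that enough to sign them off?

Most people would simply compare each preparation with its inhibitor control, and that is the right approach here. Frozen C99 causes trouble in saturation curves, where scarce product at low substrate can give scattered or stepped bead signals, apparently through aggregation. You used a saturating concentration and want only evidence of activity. Stored substrate can remain highly active under those conditions, so you do not need a new purification.

Average the duplicates and subtract the corresponding inhibitor control. Confirm that each pair had the same incubation and dilution, since residual C99 competes for the N-terminal antibody and lowers the counts. Pass each preparation whose difference clearly exceeds the variation among replicate and blank wells. From your description, all four qualify.

Record them as showing inhibitor-sensitive Aβ40 production at 3 µM C99, note the age of the substrate, and ship them. If your collaborator later wants Km values, that experiment will call for newly purified C99 and a check that real reaction samples dilute proportionally.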